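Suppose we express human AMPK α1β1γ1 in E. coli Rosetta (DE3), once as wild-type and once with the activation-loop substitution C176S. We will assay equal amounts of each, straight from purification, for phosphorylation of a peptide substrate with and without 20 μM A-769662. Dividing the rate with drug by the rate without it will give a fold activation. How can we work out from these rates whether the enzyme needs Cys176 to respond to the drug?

Each rate is the summed output of molecules with and without phosphate on β1-Ser108. That phosphate stabilises the drug-binding pocket, so the two populations respond differently.

Let f be the fraction carrying it, and let P and U be the rates per unit enzyme with and without it. Assume that the populations act independently and that other modifications are equal. Then:

rate = f × P + (1 − f) × U.

Using d for drug and 0 for vehicle gives:

fold activation = [f × Pd + (1 − f) × Ud] / [f × P0 + (1 − f) × U0].

Now consider f. Wild-type leaves these bacteria roughly 60% phosphorylated at Ser108, whereas C176S has none detectable. Those levels come from separate preparations and measurements, so culture or detection differences could contribute, and 0.6 is only a guide.

With f near zero, the mutant's fold activation reduces to Ud/U0, which is small. Wild-type gains from the much larger Pd term. A gap therefore appears even if both proteins have identical P and U values. Equal protein loading cannot remove it, because enzyme amount cancels from the ratio. To isolate the substitution, you must make f equal.

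1. Purify both proteins in parallel. Blot for pSer108, pThr172 and total β, with CaMKK2-treated wild-type as the positive control.
2. Assay untreated C176S with A-769662 plus AMP. The pair activates it synergistically, showing that it is functional.
3. To match the proteins, first try treating both with CaMKK2 and MgATP until pThr172 and pSer108 plateau.
4. Confirm occupancy by mass spectrometry where possible, since the substitution could affect antibody binding.
5. Measure fold activation again. Expect A-769662 alone to activate the mutant now.

Judge the role of Cys176 from the matched ratios, and treat untreated C176S as working enzyme that lacks pSer108.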